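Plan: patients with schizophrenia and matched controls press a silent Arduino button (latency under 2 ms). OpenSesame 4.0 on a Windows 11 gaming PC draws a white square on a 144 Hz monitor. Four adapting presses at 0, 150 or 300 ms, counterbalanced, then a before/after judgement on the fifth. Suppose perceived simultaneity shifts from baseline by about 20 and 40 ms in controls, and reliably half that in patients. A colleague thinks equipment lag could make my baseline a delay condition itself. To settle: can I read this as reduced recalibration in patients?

Follow one press through to your estimate. The finger moves, the switch closes, and the Arduino reports within 2 ms. USB transfer and OpenSesame add a little, the square waits up to 7 ms for a refresh, and Windows buffering and pixel response may add another frame or two. My rough total is 10 to 30 ms, so your colleague is right that the baseline isn't physically zero.

That lag then enters every condition, making your delays something like 20, 170 and 320 ms. The steps remain 150 and 300 ms. It also enters the test flashes, displacing every fitted simultaneity point equally, and is left behind when you subtract each person's baseline. Stable differences in sensory latency or preference for answering "before" drop out at the same step.

What could survive is adaptation to the lag itself, if it moved the baseline far enough along a flattening response curve. Controls shift by about 13% of the added delay, so 20 ms would move their baseline only about 3 ms, with a similar movement in the other conditions. Both groups also grow proportionally from 150 to 300 ms, giving no sign of a ceiling. Manufacturing a twofold difference would take a far larger lag and a strongly nonlinear response.

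So yes, you can read this as reduced visuomotor recalibration in patients over four adapting presses, roughly half that of controls. A photodiode measurement would let you report absolute delays, but the group comparison doesn't depend on it.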